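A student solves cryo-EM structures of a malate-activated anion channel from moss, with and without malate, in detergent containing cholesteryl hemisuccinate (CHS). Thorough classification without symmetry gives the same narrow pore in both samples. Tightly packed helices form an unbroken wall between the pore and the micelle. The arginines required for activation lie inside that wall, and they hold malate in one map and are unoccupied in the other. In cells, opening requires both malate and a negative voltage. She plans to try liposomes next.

**1. What would a hasty verdict get wrong?**

It would declare that malate has no structural effect, although neither sample had the voltage this channel needs. Blaming the additive would be equally hasty. CHS is a suspect when its sterol can lodge in a lateral opening while its succinate occupies the ligand's arginines. Both samples may then be held in the same lipid-plugged state, and the remedy is to repurify without CHS and classify again.

**2. Could that be happening here?**

The maps say no. The pore wall has no lateral opening through which CHS could reach the site. The activating arginines are also free until malate is added, and then they bind it. Malate seen elsewhere in the pore would not have settled the question.

**3. What should she do next?**

She should proceed with liposomes, impose a negative potential, and compare samples with and without malate. Meanwhile, she can report that malate binds without detectably widening the pore in detergent with CHS at zero voltage.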